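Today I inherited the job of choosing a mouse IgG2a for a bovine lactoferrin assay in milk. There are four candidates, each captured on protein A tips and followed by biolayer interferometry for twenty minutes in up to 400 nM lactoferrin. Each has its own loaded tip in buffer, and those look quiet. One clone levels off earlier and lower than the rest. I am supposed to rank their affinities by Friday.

I first need to know what that leveling means. It could be equilibrium, or lactoferrin could still be binding while complexes slip off protein A. Antigen speeds the departure of some antibodies, and my quiet references only tell me about free antibody. Such loss would probably make a clone look faster than it is.

Can I check one and assume the rest match? No, because a shared constant region does not guarantee shared behavior, and there is too little evidence to predict which clones are affected.

For each clone, I will put equally loaded tips into 400 nM lactoferrin, an unrelated protein, and buffer for up to two hours. An unrelated antibody in lactoferrin will reveal stickiness. In the unsubtracted data, I am looking for a decline steeper than the reference that requires the matching antigen. It counts even if the traces never cross.

Any clone showing that gets measured covalently on amine-reactive tips. Before I rank the others from the existing runs, I also want covalent coupling to reproduce their shapes and constants.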